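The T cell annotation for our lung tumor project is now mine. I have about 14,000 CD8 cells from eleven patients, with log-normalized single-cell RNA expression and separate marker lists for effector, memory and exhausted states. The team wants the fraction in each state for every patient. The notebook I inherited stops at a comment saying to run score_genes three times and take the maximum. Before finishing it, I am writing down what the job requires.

These states differ only modestly, so a constant added to one score could decide most labels. Binned scoring can create exactly that constant. Strongly expressed markers share one wide bin with poorly matched controls, and keeping the lists separate does nothing about it. I'm replacing that line with Adjusted Neighborhood Scoring.

First I need one ordering of gene means across all eleven patients' CD8 cells, because scoring patients individually would amplify batch effects. Markers among the 50 most abundant genes have to go. Working signature by signature, I remove its members from the ordering, take rolling 100-gene averages, and match each marker to the window nearest its mean. Then, cell by cell, I subtract the window's mean expression from the marker's and average across markers. Only now do I take the maximum.

If a signature averages far from zero or leads in every independently defined group, I'll revisit the matching. My report must also say that an exhausted label is relative to this pool and does not by itself establish exhaustion.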